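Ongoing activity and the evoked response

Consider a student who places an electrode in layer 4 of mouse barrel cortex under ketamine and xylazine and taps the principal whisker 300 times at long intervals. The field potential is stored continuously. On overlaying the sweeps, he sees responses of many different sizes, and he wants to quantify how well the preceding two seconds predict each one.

Use the standard synchronization ratio, 1–5 Hz power divided by 1–50 Hz power, together with the voltage level just before the tap. Fit the early response on 70% of sweeps and quote variance explained on the rest, naming the band. In a waking mouse, this numerator would discard useful state information at higher frequencies, and its upper edge would need a search extending to at least 40 Hz. Ketamine and xylazine, however, produce the slow, anesthetized activity that the ratio was designed to describe, so the conventional analysis is appropriate here.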